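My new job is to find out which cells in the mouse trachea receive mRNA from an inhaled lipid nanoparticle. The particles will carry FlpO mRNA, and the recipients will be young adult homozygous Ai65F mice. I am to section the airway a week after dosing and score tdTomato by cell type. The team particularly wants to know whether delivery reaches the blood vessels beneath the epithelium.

I can't take a red vessel as proof of delivery. In these mice, many tracheal vessels show tdTomato with no Flp at all. Images show this consistently, but there is no measured rate that I could subtract. Untreated wild-type mice wouldn't expose it either, since they have no reporter.

So I need three groups: dosed Ai65F mice, vehicle-treated Ai65F littermates that are also homozygous, and wild types for autofluorescence. I'll cut the same levels of trachea and keep laser power, gain and display range identical. The vehicle group matters most, because it shows what our own colony does unprompted.

Labeling found only after dosing can be credited to delivered Flp. If vessels are red in both reporter groups, the comparison can't tell me whether some also received cargo. That would take a separate assay, such as in situ hybridization for FlpO mRNA soon after dosing, which I also want before declaring any dark cell type unreached.

I'll book the littermates now, and report shared vascular labeling as probable background unless that assay supports delivery.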